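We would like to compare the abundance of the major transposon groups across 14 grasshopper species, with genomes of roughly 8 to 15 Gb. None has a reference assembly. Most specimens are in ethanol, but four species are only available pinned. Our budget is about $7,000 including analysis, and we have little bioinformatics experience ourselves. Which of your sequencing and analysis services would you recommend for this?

We would recommend low-coverage Illumina sequencing (genome skimming) with assembly-free repeat analysis. Abundant transposons are well sampled at low depth, whereas assembling genomes this large would far exceed your budget.

Aim for about 0.5x coverage with 150 bp paired reads, or 4 to 8 Gb per species. For ethanol specimens, send hind femur muscle to limit gut contamination, ideally for PCR-free libraries. Use the same sex throughout, since males usually have only one X.

The pinned specimens will need a leg each and low-input libraries suited to degraded DNA. Pilot two first, along with a pinned specimen of one ethanol species if possible, to measure preservation bias. Choose the most recently collected material, and keep backups.

For analysis, request contaminant and mitochondrial filtering, trimming to a common read length, and RepeatExplorer2 clustering at equal coverage. Add dnaPipeTE if you also want relative repeat ages. Ask for abundance tables, figures and methods text. Results will be genome percentages that undercount old or rare elements, and absolute amounts require genome sizes.

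Your budget is plausible, subject to a quote, and we suggest reserving about 40% for analysis. Any surplus is better spent on second individuals than on depth. For the quote, send us the species list, collection dates, known genome sizes and any restrictions on destructive sampling.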